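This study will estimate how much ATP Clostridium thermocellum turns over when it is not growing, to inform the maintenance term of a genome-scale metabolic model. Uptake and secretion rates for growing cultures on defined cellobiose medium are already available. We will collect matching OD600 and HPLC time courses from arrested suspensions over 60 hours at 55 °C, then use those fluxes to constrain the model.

The ATP estimate inherits any bias in the fluxes, so the means of arrest matters most. We will limit sulfur. Withholding nitrogen tends to halt fermentation after roughly 24 hours with half the substrate left, which the model would misread as low energy demand. Loss of ammonium activation of glycolytic enzymes is a possible cause.

1. The medium will retain its usual urea, phosphate, vitamins and 5 g/L cellobiose. Sodium sulfate will be omitted, other bulk sulfates replaced by chlorides, and cysteine lowered tenfold to 0.01 g/L. It will be carefully deoxygenated and receive no sulfide.
2. Growing cells will be washed anaerobically and suspended at OD600 0.6 to 0.7.
3. A complete-medium control should reach OD 2.5 to 3. A sulfur-limited control lacking cellobiose will measure products from glycogen and should give no more than about 0.2 mM acetate.
4. Frequent readings will locate the plateau, expected near OD 1.3 to 1.5. Its onset defines time zero, and earlier samples will be excluded. Substantial further growth will prompt a search for sulfur carryover.
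5. We will quantify cellobiose, glucose, ethanol, acetate and lactate. Fermented cellobiose will equal moles consumed minus half the moles of glucose released, so that unfermented sugar is not counted as glycolytic flux.
6. Yields will equal product formed divided by fermented cellobiose. Specific rates will equal the amount fermented or formed per liter, divided by biomass concentration and interval length.
7. The model will be solved separately for each interval, since rates decay rapidly at 55 °C. Estimates will be reported as ATP turnover under sulfur limitation.

Support for this medium is limited to one laboratory and two related strains. A pilot will therefore verify that sugar falls and products rise beyond 24 hours without growth. Starting cellobiose will be raised if too little remains at arrest.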